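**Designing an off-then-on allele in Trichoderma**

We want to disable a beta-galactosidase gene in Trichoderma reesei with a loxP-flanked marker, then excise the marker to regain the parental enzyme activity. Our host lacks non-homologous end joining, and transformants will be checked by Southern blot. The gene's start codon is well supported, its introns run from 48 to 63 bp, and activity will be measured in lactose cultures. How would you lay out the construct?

**Best answer**

Most people would worry about stray integrations, but your host makes those uncommon and the blot should reveal them.

Think instead about the final allele, which must work normally while carrying a piece of the tool that edited it. Placing that piece in a region the cell discards sounds safe. However, discarding is itself a process, and extra sequence in a small region can probably obstruct it without touching any essential signal.

For you, the piece is a 34 bp loxP plus any cloning sequence outside the two sites, and every available intron is small. An intronic design could yield clean excisants with low activity, leaving you without a restored control.

What is known from Fusarium is that a short-intron scar can markedly impair a gene with its splice signals intact, while a scar just upstream of the start codon can barely matter. The complete cassette can block expression in both places, which favours the upstream one.

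Join your homology arms about 7 bp before the start codon, with nothing deleted. Use directly repeated loxP sites, trim the cloning remnants, and choose an orientation that supplies no new start codon.

The evidence is thin and other groups' results are mixed, so validate your gene. Confirm loss of its activity in the disruptant, then assay several PCR-verified excisants alongside that strain and the parent, from equal inocula, at early and late times.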